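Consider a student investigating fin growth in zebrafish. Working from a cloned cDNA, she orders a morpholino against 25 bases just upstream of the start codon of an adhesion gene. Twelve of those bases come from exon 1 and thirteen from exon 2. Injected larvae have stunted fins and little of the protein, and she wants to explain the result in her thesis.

Protein loss cannot distinguish blocked translation from faulty splicing. Although her target is split in pre-mRNA, roughly 12 consecutive matches can cause retention of the intervening intron. How often this happens is unknown. Moving the target wholly into an internal exon would risk skipping that exon, even if it covered the start codon.

She should therefore perform RT-PCR across exons 1 to 3 at the fin-stunting dose, seeking longer and shorter products and sequencing either. A longer band counts only if it withstands DNase, depends on reverse transcription and exceeds control levels.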